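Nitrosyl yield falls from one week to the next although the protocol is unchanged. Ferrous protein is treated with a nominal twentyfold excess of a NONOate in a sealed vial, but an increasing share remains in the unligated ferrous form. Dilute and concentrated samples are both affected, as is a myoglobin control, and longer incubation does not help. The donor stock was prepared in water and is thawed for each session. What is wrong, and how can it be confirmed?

The NONOate stock has almost certainly decomposed. These donors release NO on protonation and keep well in solution only at high pH, so a stock in water loses strength with every thaw. That explains the weekly decline, the myoglobin result and why waiting longer does not help.

To confirm it:

1. Dilute the old stock into 10 mM NaOH and record its UV spectrum. Intact donor absorbs near 250 nm, with an extinction coefficient of about 6,500 M⁻¹ cm⁻¹ for DEA NONOate. Use the supplier's value for other donors.
2. Make a fresh stock in ice-cold 10 mM NaOH and measure it the same way.
3. Treat deoxymyoglobin with each. The fresh stock should move the Soret band fully from about 434 to 421 nm, while the old one falls short.

From now on, prepare the stock in degassed 10 mM NaOH on the day, keep it cold and dark, and dose by measured concentration. Make sure the buffer can absorb the added base, keep the headspace small, and allow at least three half-lives. For DEA NONOate at pH 7.4, the half-life is about 16 minutes at room temperature.

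If the fresh stock also reads low, replace the solid and store it dry under inert gas at −80 °C. If it reads correctly but conversion stays poor, check the reaction pH and the septum.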